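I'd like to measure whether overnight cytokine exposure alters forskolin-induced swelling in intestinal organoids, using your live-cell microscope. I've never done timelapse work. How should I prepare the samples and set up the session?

I'd run a pilot, imaging every 10 minutes for an hour after forskolin.

1. Seed 30 to 80 organoids per 5 µL Matrigel dome in a 96-well plate, and allow a day's recovery.
2. Add cytokine or vehicle overnight, with triplicate wells for both forskolin and DMSO. Keep it present through staining and imaging, since some cytokine effects fade after removal. That may not apply to swelling, so add washout wells if persistence matters.
3. Equilibrate the humidified chamber for an hour at 37°C and 5% CO2.
4. Save positions at 4× or 5×. Brightfield works, but 30 minutes with calcein AM simplifies automated outlining.
5. Capture baseline, gently add 5 µM forskolin and start immediately.
6. Normalize area to baseline and compare areas under the curves.

Check baseline size and viability, since already swollen or dying organoids respond less. If swelling plateaus early, titrate forskolin down. Rehearse on spare wells to catch focus drift.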